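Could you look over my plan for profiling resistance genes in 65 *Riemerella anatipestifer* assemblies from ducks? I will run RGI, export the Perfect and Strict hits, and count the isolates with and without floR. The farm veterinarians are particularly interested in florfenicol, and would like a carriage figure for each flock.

Test your settings on a known carrier of the floR variant you expect. In *Flavobacterium psychrophilum*, online RGI of 2023–2024 rates a complete, 99%-identical variant as Loose, just beneath the bitscore cutoff, so an export like yours omits it unless it is nudged to Strict. Your duck isolates might be undercounted similarly.

If the control is missed, or you have none, try including Loose hits and judging them by identity and alignment coverage. Cross-check in ResFinder, keeping imperfect matches. Calculate flock carriage only after those checks.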